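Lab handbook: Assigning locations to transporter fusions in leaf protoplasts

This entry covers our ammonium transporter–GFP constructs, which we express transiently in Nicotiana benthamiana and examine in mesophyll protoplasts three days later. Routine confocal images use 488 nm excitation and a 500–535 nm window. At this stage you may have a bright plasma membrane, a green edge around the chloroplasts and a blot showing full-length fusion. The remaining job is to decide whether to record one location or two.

1. Measure the green-channel fluorescence lifetime of the chloroplast edge before assigning it a location. Autofluorescence can form a convincing green ring despite chlorophyll's red emission peak. Sharper images, marker overlap and your blot cannot identify the emitter.

2. Compare that lifetime with the plasma membrane and chloroplast interior in the same cell. Expect about 2–3 ns for GFP and usually less for background, but rely on these internal references. If lifetime hardware is unavailable, unmix spectra using GFP and unlabeled chloroplasts as standards.

3. Image protoplasts lacking GFP at identical power, gain and display settings. Any rings show how bright the background is on our instrument.

4. Scan excitation and emission, then reimage where GFP most exceeds background. Start with 482 nm excitation and 525–542 nm detection, and adjust, because the optimum may differ between microscopes.

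5. Confirm that the plasma membrane stays bright, since dimming everything proves nothing. Treat the ring as autofluorescence if it vanishes while that reference persists, or if it lacks GFP's lifetime.

6. If the ring proves to be GFP, use markers or immunogold labeling to separate the envelope from neighboring membranes and cytosol. Give envelope proteomics little weight, because plasma and vacuolar membranes can contaminate those fractions.

7. Until these checks are complete, record only the plasma membrane and describe the edge as possible autofluorescence. Make no claim about transport into chloroplasts, as even a confirmed location does not establish function.

8. Word a negative result as "no envelope GFP was detected." Real envelope proteins exist, and small amounts can escape imaging. Evidence for this artifact is qualitative and narrow, so use your own controls to judge its size.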